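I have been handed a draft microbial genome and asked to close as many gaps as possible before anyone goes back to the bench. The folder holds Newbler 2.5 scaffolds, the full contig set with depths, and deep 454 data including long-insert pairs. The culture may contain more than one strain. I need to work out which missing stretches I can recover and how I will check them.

I can't recover anything unsequenced, but gaps left by collapsed repeats should have their contents among the contigs. Dividing each contig's depth by single-copy depth will tell me roughly how many places it belongs.

What should a true join look like? Newbler contigs can share hundreds of bases, so butting them together would duplicate sequence. More importantly, a repeat contig's tip may follow the flank of just one copy. Everywhere else, the right bridge will have a wrong-looking end. If I insist on complete overlaps, I could discard most of that repeat's placements.

So I'll query all contigs, on both strands, with each flank's gap-facing 1,000 bases in BLASTN. My provisional cutoffs are identity over 95% and E-value under 1e-10, for the aligned segment only. I'll accept correctly oriented hits heading into the gap despite unaligned repeat tips. With no established limit on tip length, I must inspect them and see whether they match other gaps' flanks. I'll keep searching from each new contig until the sides connect, reusing repeats as needed.

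Then comes the order I must get right. I align the path, cut away the disagreeing repeat tips in favour of the unique flanks, and only afterwards call a consensus with each overlap counted once. Otherwise I transplant sequence between loci.

If flanks also join directly, I'll test the insertion first, because a target-site duplication can fake an empty site that survives read mapping.

Next I'll compare added lengths with mate-pair estimates. Falling one repeat short suggests a tandem, so I'll link two copies with 50 Ns and look for properly spaced pairs across them. That only establishes a tandem somewhere. An overlong fill might be present in one strain only, so I'll look for clipped reads supporting the empty site. Similar alternatives at partial depth stay as separate variants, unassigned without further data.

Finally, I'll remap pairs, re-examine joins with depth under about five, and polish repeat interiors from uniquely anchored long-insert pairs. Ribosomal operons and long arrays of short repeats will probably still need PCR.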